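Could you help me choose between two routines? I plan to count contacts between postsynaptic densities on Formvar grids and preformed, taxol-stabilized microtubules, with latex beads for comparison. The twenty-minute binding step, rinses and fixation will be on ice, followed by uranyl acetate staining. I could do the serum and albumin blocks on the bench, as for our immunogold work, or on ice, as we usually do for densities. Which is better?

The thing to ask of any assay on a surface is whether that surface stays covered, since exposed patches can pick up the binding partner and mimic a positive result. With polymerizing tubulin, this is a real difficulty. Film blocked on ice and then taken to 37°C can hold microtubules that touch particles by accident, so it needs blocking again in warm serum.

That problem belongs to grids that are warmed for the assay. Your microtubules are already assembled, and your grids stay cold until they are fixed, so a block on ice already matches your binding conditions. Bench temperature would only give proteases more opportunity.

Take the second routine. Use 10% goat serum with protease inhibitors for 10 minutes and 5% albumin for 3 minutes, both on ice, then rinse cold and add your microtubules.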